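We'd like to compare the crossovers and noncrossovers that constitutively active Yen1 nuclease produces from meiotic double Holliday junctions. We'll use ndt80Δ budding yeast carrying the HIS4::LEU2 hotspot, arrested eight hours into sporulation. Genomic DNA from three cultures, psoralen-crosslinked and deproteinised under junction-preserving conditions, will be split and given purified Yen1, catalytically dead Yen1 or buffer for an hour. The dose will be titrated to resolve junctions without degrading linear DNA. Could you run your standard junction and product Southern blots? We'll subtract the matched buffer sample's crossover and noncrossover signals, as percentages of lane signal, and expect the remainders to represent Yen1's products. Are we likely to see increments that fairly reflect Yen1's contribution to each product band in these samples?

A product band registers a linear fragment with a particular combination of restriction sites, whatever made it. Your subtraction therefore works if the background is the same with and without Yen1.

Noncrossovers form largely normally in ndt80Δ cells, while crossovers stay low and junctions accumulate. The noncrossover increment will thus sit on a relatively higher background and probably be less precise, but splitting each DNA preparation makes that starting background identical, so it subtracts without bias.

A more serious problem would be junctions coming apart by branch migration during the hour. The buffer sample would then gain linear products from molecules that Yen1 would otherwise have cut, and you would subtract too much. Your psoralen crosslinks restrain that migration, however, and the extraction preserves junctions. The dead enzyme covers contaminating nucleases and binding effects. Titration guards against loss of linear DNA, and resolution only moves signal within the lane, so total lane signal, including junctions, is a fair denominator.

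Could Yen1 make products that miss these bands? Intersister junctions resolve to parental fragments, as do interhomolog noncrossovers lacking the diagnostic change at the central marker. Heteroduplex at that site will also go unrepaired in the tube and can resist digestion. These effects determine which band a product enters, but they do not invalidate the increment in any given band. They matter only if you treat the scored noncrossovers as all noncrossovers, which could make even-handed cutting look biased towards crossovers.

So yes, I expect the increments to reflect Yen1's contribution to each band fairly, and we can run the standard blots on the samples as planned. Report the noncrossover increment as the marker-detectable subset, so that the comparison is not read as Yen1's overall ratio of crossovers to noncrossovers.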